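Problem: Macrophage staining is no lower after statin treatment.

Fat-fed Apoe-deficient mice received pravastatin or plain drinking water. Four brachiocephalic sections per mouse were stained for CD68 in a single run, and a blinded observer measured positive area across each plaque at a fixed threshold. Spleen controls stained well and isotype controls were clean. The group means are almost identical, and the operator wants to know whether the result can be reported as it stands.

Assessment: A flat result can mislead when macrophages have been identified by Mac-2 alone. That antibody recognizes galectin-3, which only some plaque macrophages carry. Their share shrinks as lesions advance and grows under a statin, so treated plaques can contain fewer macrophages yet show just as much staining.

These sections were stained for CLD68's broader target population using CD68, which labels macrophages whether or not they carry galectin-3. A shift between those two states cannot account for the flat result, and no restaining or correction is needed on that account.

Action: Proceed with the ordinary analysis. Divide CD68-positive area by plaque area, average the four sections to obtain one value per mouse, and compare the groups. Report that no difference in CD68-positive content was detected, and give the confidence interval so that readers can see how large an effect remains possible.

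The usual limits of interpretation apply. Smooth muscle cells can acquire CD68, so the stain does not prove cell origin. Any statement about stability also requires measurements of collagen, smooth muscle and necrotic core.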